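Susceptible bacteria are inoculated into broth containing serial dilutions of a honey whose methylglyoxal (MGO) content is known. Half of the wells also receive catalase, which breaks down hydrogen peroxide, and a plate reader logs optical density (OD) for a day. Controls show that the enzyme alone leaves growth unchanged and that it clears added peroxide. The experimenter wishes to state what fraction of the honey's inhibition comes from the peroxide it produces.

Most experimenters would subtract inhibition with catalase from inhibition without it and call the difference peroxide. That assumes catalase leaves every other inhibitor's effect intact, which neither control tests.

Begin with what the reader sees. A culture that waits through a lag L and then grows at rate μ reaches a threshold at t = L + ln(threshold/inoculum)/μ. Sub-inhibitory honeys such as manuka mainly increase L, so final OD misses their effect while crossing time captures it.

Record the full 24 hours and interpolate when each well reaches 10% of the untreated maximum blank-corrected OD. Subtract the time for broth with the same catalase treatment to define the delay, D. Wells that never cross are reported as over 24 hours and cannot enter the subtraction.

Now write the apparent peroxide delay:

P = D(honey) − D(honey + catalase).

If delays add, P contains two terms. One is the true peroxide delay. The other arises because catalase can partly relieve inhibition by MGO itself. The cause is unproven: the protein may bind MGO, or MGO exposure may involve peroxide.

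Two unknowns need a second measurement. Prepare artificial honey with matching MGO, dilute it identically, and grow it with and without catalase, keeping sugar-only wells too. This mixture has no peroxide-generating honey enzyme, so it isolates the second term:

R = D(MGO) − D(MGO + catalase).

If that rescue occurs fully in real honey, the true peroxide delay is P − R. If none of it occurs, the delay is P. At each concentration, the share therefore lies roughly between (P − R)/D(honey) and P/D(honey), and the remainder is non-peroxide, though not necessarily all MGO.

A negligible R justifies simple subtraction. A P that does not exceed R beyond replicate error leaves peroxide's contribution unproven. Evidence is limited and the adjustment is unvalidated, so check against peroxide measured directly in diluted honey.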